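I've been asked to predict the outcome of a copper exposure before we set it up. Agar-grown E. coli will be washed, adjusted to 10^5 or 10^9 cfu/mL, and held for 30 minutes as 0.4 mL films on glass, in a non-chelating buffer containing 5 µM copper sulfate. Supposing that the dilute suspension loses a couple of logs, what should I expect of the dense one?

I'm scaling up the cells against an agent that they bind, which normally leaves less for each. That expectation can fail when something tops the agent up. On copper metal, the log kill can stay about the same over this density range, probably through fresh ion release and contact killing, while growth method and time matter more. Findings there are mixed, so with coupons I would check it.

But that exception needs the metal, and these films sit on glass. All their copper is present at the start, and nothing replaces what gets bound. The dense suspension has ten thousand times less per cell.

The ordinary fixed-dose reasoning applies. I'll predict a smaller log reduction at 10^9, possibly hardly any, and plate the usual dilution series up to that of the untreated control.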